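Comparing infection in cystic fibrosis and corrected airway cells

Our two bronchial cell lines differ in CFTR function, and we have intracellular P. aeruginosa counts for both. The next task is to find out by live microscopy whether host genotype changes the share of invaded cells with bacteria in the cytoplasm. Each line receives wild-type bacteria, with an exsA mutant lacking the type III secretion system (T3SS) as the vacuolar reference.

1. Label wild type with T3SS-promoter GFP in both lines. Arabinose-induced GFP can curb secretion and spread, and the resulting resemblance to the reference could be mistaken for host containment.
2. Reserve inducible GFP for the reference, where the reporter stays silent.
3. Check wild-type spread with both labels in each line, as the bias is documented for only one bacterial background and construct. Check secretion too, using 2 mM EGTA and density-matched supernatant gels for all four combinations of inducible plasmid and arabinose.
4. Inoculate at 10 bacteria per cell. After 3 hours, apply 200 µg/mL amikacin with propidium iodide to kill extracellular bacteria and reveal host death.
5. At 3.5 to 3.75 hours, dilute 10% L-arabinose tenfold into reference wells only, so protected bacteria become visible.
6. Photograph hourly over hours 4 to 20, recording location in invaded, dye-negative cells. Different promoters make brightness comparisons invalid.
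7. Limit conclusions to T3SS-expressing bacteria, since the reporter underrepresents those in vacuoles. To compare entire populations between hosts, stain parallel fixed wells with inside/outside antibodies.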